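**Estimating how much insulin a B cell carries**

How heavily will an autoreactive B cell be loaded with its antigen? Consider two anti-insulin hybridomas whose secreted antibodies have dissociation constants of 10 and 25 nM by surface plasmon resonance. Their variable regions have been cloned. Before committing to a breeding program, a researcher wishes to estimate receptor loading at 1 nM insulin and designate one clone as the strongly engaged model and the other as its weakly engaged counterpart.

Inserting these constants into C/(C + KD) predicts about 9% and 4% occupancy. The calculation assumes that the secreted antibody's affinity carries over to the membrane receptor. Actual loading can differ severalfold, and the labels "strong" and "weak" can be reversed, without any difference in receptor number or any need for multivalent antigen. The evidence is sparse, and isotype, membrane context and measurement error remain possible explanations.

The estimate should therefore come from B cells expressing each receptor, alongside a nonbinding control. Match surface immunoglobulin by gating on a Fab stain, which avoids crosslinking. Expose the cells to insulin from 0.1 nM up to saturation, wash rapidly on a fixed schedule, and detect with a noncompeting antibody. Loading is the background-corrected signal at 1 nM divided by that at saturation, and reflects both binding and retention.

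Measure retention separately by chasing singly biotinylated insulin with excess unlabeled hormone. Fit signal = background + amplitude × exp(−koff × t). Assign the two models by loading, supported by the half-life, 0.693/koff. Before breeding, transfer cells into the intended strain and stain for captured endogenous insulin about a week later.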